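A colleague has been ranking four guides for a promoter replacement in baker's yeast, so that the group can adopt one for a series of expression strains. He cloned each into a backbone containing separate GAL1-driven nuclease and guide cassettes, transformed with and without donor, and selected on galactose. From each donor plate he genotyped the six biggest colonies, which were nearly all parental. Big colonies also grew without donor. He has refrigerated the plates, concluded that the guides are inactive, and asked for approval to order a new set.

The backbone contains the GAL1 promoter twice, and every colony he tested was a big one. Those repeats can recombine, which tends to yield large colonies with low editing rates. The probable cause is loss of part of the editing system from a plasmid that still passes selection. Cells carrying the whole system grow slowly under nuclease expression and repair, even when the replacement itself costs nothing. His sample could thus make an excellent guide look dead. Recombinants could also explain the big colonies without donor, so that control does not settle the matter.

The order should wait until he has done the following.

First, he should verify the duplication on the map and look over the stored plates for small colonies. If the plates are dense or were chilled too early, he should repeat the transformation, spread it sparsely on selective galactose, and give it four to five days at 30°C.

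Second, and most importantly, he should collect eight to twelve small, well-spaced colonies per guide, labelling them by size before restreaking. Several large ones should go alongside. The pattern is known from only one family of vectors, and its strength in this backbone needs measuring.

Third, he should genotype with primers that bind outside the donor arms and sequence the unambiguous positives. A small colony is only a candidate until then.

Fourth, he should compare guides by the edited fraction p of their small colonies, treating close values as ties. Rounding up ln(0.05)/ln(1 − p) gives the number to screen per future strain for 95% odds of at least one hit. A guide with p near 0.5 would need five.

Finally, he should rid confirmed clones of the plasmid and compare their growth with the starting strain's. Continued slowness would point to something else, such as petites or a damaging replacement.

Redesign becomes reasonable if the small colonies also prove unedited.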